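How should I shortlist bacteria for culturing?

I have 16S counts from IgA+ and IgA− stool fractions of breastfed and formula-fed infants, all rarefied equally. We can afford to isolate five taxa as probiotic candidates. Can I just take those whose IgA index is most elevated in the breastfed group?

That ranking could spend your budget on sequencing artefacts, because unequal raw depth between an infant's fractions can shift the index despite rarefying. From the unrarefied totals, calculate imbalance = log2(IgA+ reads / IgA− reads). Fit index ~ feeding + imbalance + batch + age + sex, and test the imbalance term, since its size is unpredictable. Shortlist by the adjusted feeding effect, favouring taxa that survive false discovery correction and bootstrapping, and keep the unadjusted ranking for comparison. If the feeding groups hardly overlap in imbalance, resequence before culturing anything.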